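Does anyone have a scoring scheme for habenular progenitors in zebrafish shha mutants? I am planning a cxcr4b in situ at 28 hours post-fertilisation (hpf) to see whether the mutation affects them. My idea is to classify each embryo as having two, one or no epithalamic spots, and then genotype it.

Change the age first. At 28 hpf even wild types show little or no recognisably habenular signal. The two obvious spots, most likely pineal neurons, appear even in smoothened mutants, so counting them could hide a defect in your fish too. Fix at 36 hpf alongside siblings of matching stage, and assess only the lateral habenular domains, apart from the pineal. Include a category for reduced signal, because loss in shha mutants can be partial. Then confirm your call with brn3a at 48 hpf.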